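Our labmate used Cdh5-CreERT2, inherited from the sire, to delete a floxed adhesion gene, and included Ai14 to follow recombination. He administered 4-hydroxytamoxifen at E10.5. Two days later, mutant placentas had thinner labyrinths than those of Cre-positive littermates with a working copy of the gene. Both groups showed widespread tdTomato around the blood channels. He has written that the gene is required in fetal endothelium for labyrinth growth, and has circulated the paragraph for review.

The phenotype cannot yet be assigned to endothelium, because this driver is also active in trophoblast. On his schedule, it labels sinusoidal giant cells and the MCT1-positive first syncytial layer, in addition to most fetal endothelial cells and around 70% of hematopoietic progenitors. The MCT4-positive second syncytial layer is unlabeled. Some of his red channels will therefore be maternal spaces, and gene loss in their walls could contribute to the thin labyrinth. Bringing Cre through the sire offers no protection, since trophoblast belongs to the conceptus and inherits the same allele.

I would ask for four things, of which the second matters most.

1. **Map the reporter in both genotypes.** Take confocal images of tdTomato with MCT1 and MCT4, and stain adjacent sections for CD34 or Endomucin. Red signal on the maternal side of the MCT4 band should fall in the first syncytial layer or in large-nucleated giant cells. An MCT4 stain by itself would be falsely reassuring. The expected pattern has only modest support, so it needs confirming in his colony.
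2. **Test deletion directly in trophoblast and endothelium.** Use a validated antibody or an in situ probe specific to the floxed region, together with cell markers, and compare mutants with controls. Ai14 recombines readily, so a red cell may still have an intact target gene.
3. **Measure vessels independently.** Divide the area of CD34-lined or Endomucin-lined vessels by labyrinth area. A tdTomato mask would mix vascular changes with trophoblast changes.
4. **Match the claim to the result.** If trophoblast normally expresses the gene and loses it in mutants, he should report that either compartment could contribute. If trophoblast retains it or never expresses it, an endothelial explanation becomes stronger, although deletion in blood progeny still needs consideration.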